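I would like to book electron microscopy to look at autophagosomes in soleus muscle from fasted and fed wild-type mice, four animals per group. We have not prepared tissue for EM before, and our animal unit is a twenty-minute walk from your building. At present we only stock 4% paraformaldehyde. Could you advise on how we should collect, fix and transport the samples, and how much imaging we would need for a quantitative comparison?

Please fix the muscles in the animal unit immediately after dissection, using a fixative containing glutaraldehyde, because paraformaldehyde alone preserves membranes too poorly. Once they are in fixative, the walk is no problem. I would practice on one spare mouse and check its sections before starting the study.

1. Prepare fresh 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M cacodylate or phosphate buffer, pH 7.4, using EM-grade reagents. Allow 5 mL per muscle and handle it in a fume hood. Phosphate is simpler, as cacodylate contains arsenic.

2. Collect both groups at the same time of day, alternating between them. A 24-hour fast is common, if your animal approval allows it.

3. Remove the soleus by its tendons within a couple of minutes of death, pin it at resting length on dental wax and immerse it at room temperature. Perfusion is an alternative, but unnecessary for such a thin muscle.

4. After 30 minutes, cut the midbelly into lengthwise strips no more than 1 mm thick, using a fresh razor blade. Fix for two more hours, then overnight at 4 °C.

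5. Bring the samples submerged in sealed, coded vials, cool but never frozen, ideally by the next day. We would then osmicate, embed and section them, which typically takes one to two weeks.

For quantification, start with two blocks per mouse and ten fibers in total, taking five systematically sampled fields per fiber at about 10,000×, covering subsarcolemmal and intermyofibrillar regions. That is roughly 400 images, or three to four microscope days, although autophagosomes are scarce and the pilot may show you need more. Score them blind per unit area, treating each mouse as one replicate. Four per group will reveal only a large difference.

Snap-freeze the other soleus for LC3 and p62 blots, since soleus responds less to fasting than fast muscles do. Consider fixing the EDL as well, and add colchicine-treated groups if you need to measure flux.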